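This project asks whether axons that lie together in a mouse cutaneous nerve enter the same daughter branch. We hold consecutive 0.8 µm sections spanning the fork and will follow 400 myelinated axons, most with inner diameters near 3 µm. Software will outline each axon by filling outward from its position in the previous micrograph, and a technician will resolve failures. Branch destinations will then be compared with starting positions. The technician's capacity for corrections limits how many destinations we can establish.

**Planned analysis.** Although only destinations enter the comparison, we will trace through every section. Below roughly 4 µm, axons shift and deform enough that wider steps add failures faster than they remove images, which tilt geometry alone does not predict. Skipping would therefore leave fewer axons assigned within our correction budget. We will estimate that budget as 400 × images × the stop rate from a short, representative segment. Using every second or third section would multiply it by about 1.35 or 1.45, provisional factors that we will check on the same segment.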